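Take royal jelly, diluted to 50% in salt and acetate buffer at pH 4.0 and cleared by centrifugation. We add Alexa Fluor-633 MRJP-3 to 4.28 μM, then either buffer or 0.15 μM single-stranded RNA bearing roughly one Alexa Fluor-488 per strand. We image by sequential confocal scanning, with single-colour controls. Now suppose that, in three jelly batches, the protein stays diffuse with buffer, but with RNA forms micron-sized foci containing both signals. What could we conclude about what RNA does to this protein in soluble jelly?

I start with what the RNA sample gains over the buffer control: RNA, but also its attached dye. Could Alexa Fluor-488 be gathering the protein? It is a water-soluble, negatively charged dye, present at about 0.15 μM, or roughly one per 29 labelled protein molecules, before counting the jelly's abundant native MRJP-3. To build micron-sized foci, a lone dye on each strand would need to bridge or nucleate proteins remarkably well. The RNA offers many charges and binding sites along one chain, making it a far likelier scaffold. Unlabelled RNA would confirm this, but I would expect the same foci.

I also wonder whether bright RNA spots could merely appear in the protein channel. Sequential scanning and single-colour controls address that. The protein's own label, the acidity and the salt are shared with the buffer control, where the protein stays diffuse, so they are insufficient to cause clustering.

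I would conclude that added RNA drives MRJP-3 into micron-sized assemblies containing both molecules in soluble jelly under these conditions, consistently across three batches. The images alone would not establish whether the foci are liquid or solid, or whether other jelly components take part.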